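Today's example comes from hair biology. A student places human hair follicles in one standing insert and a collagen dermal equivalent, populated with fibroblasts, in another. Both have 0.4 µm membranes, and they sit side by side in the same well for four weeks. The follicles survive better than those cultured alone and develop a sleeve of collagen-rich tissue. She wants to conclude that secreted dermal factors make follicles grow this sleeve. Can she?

Ordinarily we would trust the membranes, but fibroblasts can reach a neighboring insert within about three weeks and coat its contents with cells and matrix. That sleeve could be dermal. The evidence is qualitative and laboratories report mixed results, so check whether it happens in your system. Give the fibroblasts a stable fluorescent label, inspect the floor and inserts weekly, and image the follicles before rinsing. Then test the sleeve for the label, against dermal tissue and unexposed follicles. Until then, say that co-culture improved survival and contact was not excluded.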